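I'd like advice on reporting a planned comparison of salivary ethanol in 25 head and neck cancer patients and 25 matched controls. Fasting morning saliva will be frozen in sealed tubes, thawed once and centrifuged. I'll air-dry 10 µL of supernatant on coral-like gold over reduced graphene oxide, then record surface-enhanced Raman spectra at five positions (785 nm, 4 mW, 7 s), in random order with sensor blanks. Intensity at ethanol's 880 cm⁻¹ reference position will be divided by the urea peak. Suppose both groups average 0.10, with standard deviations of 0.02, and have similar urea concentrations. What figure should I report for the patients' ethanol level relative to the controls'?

The first quantity to estimate is how much ethanol reaches the laser. Fasting saliva without recent drinking contains little, roughly tens of micromolar to a few tenths of a millimolar. Even a generous 1 mM gives only 10 nmol, about 0.5 µg, in a 10 µL drop. Sealed tubes preserve this during storage, but the open drop takes tens of minutes to dry, and dilute ethanol escapes proportionally several times faster than water. It is essentially gone before drying finishes. Neither gold nor reduced graphene oxide binds it strongly enough at room temperature to retain a representative amount in competition with salivary solutes.

Urea, at a few millimolar, is nonvolatile and stays behind. Dividing by its peak can partly correct for enhancement differences, but cannot restore lost ethanol, however well the groups' urea concentrations match.

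The remaining question is what supplies intensity at 880 cm⁻¹. The drop leaves roughly 10 µg of protein along with salts and metabolites, and tryptophan residues, sugars and phosphate species can all contribute in this region. Sensor blanks contain none of these and would look clean. A consistent ratio of 0.10 in both groups is therefore what similar dried saliva would give, even if the original ethanol concentrations differed severalfold.

No figure for relative ethanol should be reported. The arithmetic gives 1.0, with a rough 95% interval of 0.89 to 1.12, but this describes only an unassigned band relative to urea in dried residue. Ethanol should be measured in sealed liquid aliquots by headspace gas chromatography with an internal standard and sufficient sensitivity for fasting levels. Putting spiked and unspiked saliva through the drying procedure would check the loss directly, and should show essentially no increase at 880 cm⁻¹.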